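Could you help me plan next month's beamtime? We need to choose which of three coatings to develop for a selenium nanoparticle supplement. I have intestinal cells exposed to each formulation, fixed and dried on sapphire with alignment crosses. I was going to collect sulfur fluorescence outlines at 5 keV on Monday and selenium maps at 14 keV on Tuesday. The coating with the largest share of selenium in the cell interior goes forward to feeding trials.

Swap your two days. Your cells could shrink at 5 keV despite being fixed and dried, pulling surface particles inside Monday's outlines. A coating that merely sticks well could then win your ranking. The crosses would still line up perfectly, so they would give you no warning.

On Monday, photograph your chosen cells and complete the selenium maps for all three coatings, keeping the full spectra. See whether zinc already outlines the cells. If so, you can drop the sulfur scans.

On Tuesday, tune the focus and dwell on cells you can sacrifice. Scan one twice and measure it, since experience elsewhere is mixed and your cells may hold steady. Then collect the sulfur maps at the shortest usable dwell and photograph everything again, looking for size changes or distortion in the slow scan direction.

Before ranking, fit the spectra, align the crosses and compare the sulfur and zinc edges. Wherever the gap exceeds roughly a beam width, score that cell using Monday's zinc map or photograph.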